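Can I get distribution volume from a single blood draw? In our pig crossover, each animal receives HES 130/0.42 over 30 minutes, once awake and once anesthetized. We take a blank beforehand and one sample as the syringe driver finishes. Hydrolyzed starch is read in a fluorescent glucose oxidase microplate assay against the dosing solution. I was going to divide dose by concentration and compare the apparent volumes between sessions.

That calculation would probably inflate your apparent volumes by about 15–30% through assay bias alone. Glucose oxidase responds only to unsubstituted units, and the starch remaining in blood becomes richer in substituted ones while the driver is running. Most of this change is complete by your draw. A total-glucose assay should read roughly 15–30% higher then, much as it would four hours later.

Put plasma and dosing standards through the same hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization. Read each with your kit and with o-toluidine, and divide dose by the o-toluidine concentration. Check that the two agree on ice-cold blanks spiked with dosing solution and processed without delay. Never adjust them to agree on the post-dose draw.

You can estimate substitution as 1 − unsubstituted glucose/total glucose. A hypothetical move from 0.42 to 0.52 gives a concentration ratio of 0.58/0.48, or about 1.21.

Evidence on the size is slim, so measure it in both sessions. Your volume also remains an apparent one, since some starch leaves during infusion.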